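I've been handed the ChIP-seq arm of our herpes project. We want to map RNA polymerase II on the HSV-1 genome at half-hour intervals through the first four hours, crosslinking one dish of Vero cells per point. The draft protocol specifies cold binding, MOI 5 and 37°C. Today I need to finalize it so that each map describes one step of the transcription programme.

Most people would first sharpen the start with an acid wash after warming. But that acts at the cell surface, and even genomes delivered to nuclei together begin expression at quite different times. Much of the scatter seems to develop in the nucleus, so I doubt a wash would help, though I have no direct evidence on it. My pooled chromatin would still combine silent and active genomes.

My main change will be incubating at 39°C, which compresses onset while leaving the median about where it was. I'll also raise the MOI to about 20. By 1 − exp(−MOI), five already reaches almost every cell, but extra virus brings the median cell nearer the leaders, even though the middle half stays about as wide.

I'll skip serum starvation, which seems to add nothing here. Virus goes on for an hour at 4°C, with rocking every 15 minutes, followed by one cold PBS rinse. The clock starts at the rapid jump to 39°C. The small-chamber recipe is one volume of ice-cold medium, protecting against overheating, chased immediately by four volumes at 42°C. My dishes are bigger, so I'll rehearse with a thermometer in a spare. They must stay at 39°C until crosslinking, since cooling makes timing slow and erratic. Heat redistributes polymerase on host genes, so each point gets an equally warm mock.

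First I'll film reporter infections at 37°C and 39°C, following a few hundred nuclei per well at ten-minute intervals. Each onset is where a quadratic fitted to the early signal intersects baseline. I'll compare interquartile ranges across replicates, along with the more outlier-prone gap from first to median onset.

The support is mostly from a CMV promoter reporter, itself heat-responsive, so I need a native gene check too. I won't assume late transcription stays aligned. If we need occupancy at normal temperature or low dose, we'll have to live with blurrier maps.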